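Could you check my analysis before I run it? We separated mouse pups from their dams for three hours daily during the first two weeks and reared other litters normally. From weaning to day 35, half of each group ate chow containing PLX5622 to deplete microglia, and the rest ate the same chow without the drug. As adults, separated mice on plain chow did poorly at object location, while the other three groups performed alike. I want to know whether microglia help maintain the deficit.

Your four groups suit the question, so use the ordinary factorial analysis.

Depletion experiments need more controls when newborns are injected with liposomes. Microglia engulf even empty ones, and anesthesia and injection add challenges of their own. A deficit in stressed controls might then require that second insult, which takes saline and uninjected groups under both rearing conditions to exclude. Your mice received the drug in food, and your controls simply ate the base diet. Their deficit can be read as the effect of separation.

Fit rearing, diet, sex and their interactions, accounting for litter and cage. Within each diet and sex, subtract the normally reared mean from the separated mean. Then subtract the plain chow difference from the PLX5622 difference and report that contrast with its confidence interval. Confirm depletion in tissue, and check whether the drug changed performance in normally reared mice.

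If the deficit clearly shrinks because separated mice do better, you have support for a microglial role, with the usual qualification that the drug also affects some other macrophages.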